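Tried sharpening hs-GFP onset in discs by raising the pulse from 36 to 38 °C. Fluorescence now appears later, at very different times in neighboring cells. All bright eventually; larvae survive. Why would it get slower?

Most likely, 38 °C is stressful enough to delay expression. Severe heat shock inhibits transcription, splicing and translation, and a GFP transcript lacking the full hsp70 leader, or carrying an intron, is especially vulnerable. Cells recover at different rates, so they brighten at different times but all get there.

Try 36.5 to 37 °C for 15 to 20 minutes in a checked water bath, then return the larvae promptly to 25 °C. Also try 35 °C for 30 minutes, since a milder shock synchronizes the response to hs-CycE in salivary glands, though that may not carry over to discs. Compare with your original pulse, fixing every 30 minutes.

To confirm, stain for GFP RNA. Uniform early RNA with patchy fluorescence puts the delay after transcription, while patchy RNA implicates transcription itself. If onset is still too gradual, use anti-GFP staining or a faster-maturing variant, since fluorophore maturation adds its own lag.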